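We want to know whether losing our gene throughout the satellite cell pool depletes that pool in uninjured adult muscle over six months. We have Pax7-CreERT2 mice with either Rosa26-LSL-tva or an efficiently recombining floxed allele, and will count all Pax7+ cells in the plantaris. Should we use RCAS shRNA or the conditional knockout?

A vector that favors dividing cells is easily written off for resting ones, and treating a bias as a barrier can waste a useful method. Indeed, repeated tail-vein doses of concentrated RCAS can transduce enough satellite cells in uninjured muscle to score individually. Reports conflict, so anyone relying on that should verify it locally.

Even success wouldn't change your choice, though, because you need loss throughout the pool. RCAS supports conclusions only about the cells it labels, and untransduced neighbors could keep your total steady. Use the conditional knockout, give tamoxifen to mutants and littermate controls as usual, and count at six months.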